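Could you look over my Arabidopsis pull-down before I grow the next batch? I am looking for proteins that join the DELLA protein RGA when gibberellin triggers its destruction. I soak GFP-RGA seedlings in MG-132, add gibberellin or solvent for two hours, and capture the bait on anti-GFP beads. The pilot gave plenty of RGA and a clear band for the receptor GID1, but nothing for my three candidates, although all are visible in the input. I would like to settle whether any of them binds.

Calling these three nonbinders now could throw away a real partner. Blocking the proteasome can preserve a bait and increase one association while weakening another, so your GID1 band cannot vouch for the empty lanes. Having MG-132 in the solvent control does not solve this, because it may suppress the hormone response you want to measure.

The main change is to preserve RGA by harvesting early.

1. Run a gibberellin time course without MG-132, perhaps at 0, 5, 10, 20 and 40 minutes. Blot the pull-downs for RGA, GID1 and the candidates. Pick a time when binding is detectable and usable bait remains. Some RGA loss is fine.
2. At that time, compare solvent, gibberellin, solvent with MG-132, and gibberellin with MG-132 in one batch. Some partners do benefit from the inhibitor. If you can manage only two samples, keep the first two.
3. Extract cold in mild detergent with ordinary protease inhibitors. Include hormone-treated seedlings expressing GFP alone as your background control. If RGA is faint, grind more seedlings.
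4. For each sample, calculate (partner signal minus background) divided by precipitated RGA signal. Confirm that gibberellin raises this ratio for GID1 without the inhibitor.
5. Judge each candidate separately. Specific binding without MG-132 counts even if it fades with the drug. If a candidate is absent both ways, report it as undetected under those conditions.

The evidence behind this precaution is thin and comes from human HMG CoA reductase, where MG-132 can favor bound Insig-1 while reducing bound UBIAD1. The cause is unproven, and it may not apply to RGA. Your side-by-side samples will check that directly. Until then, record the pilot as "binding undetected in proteasome-inhibited seedlings." You can still use MG-132 to detect ubiquitinated RGA or to test whether its loss requires the proteasome.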